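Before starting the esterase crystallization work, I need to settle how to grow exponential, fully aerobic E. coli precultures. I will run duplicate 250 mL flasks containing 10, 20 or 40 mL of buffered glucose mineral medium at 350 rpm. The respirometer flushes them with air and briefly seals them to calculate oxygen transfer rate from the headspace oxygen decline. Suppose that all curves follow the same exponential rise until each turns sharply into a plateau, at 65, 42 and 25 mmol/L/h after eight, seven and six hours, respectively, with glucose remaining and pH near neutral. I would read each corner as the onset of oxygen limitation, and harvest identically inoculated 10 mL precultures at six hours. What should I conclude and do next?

Your reading depends on the plateau being set by oxygen transfer into the liquid, which you infer without measuring dissolved oxygen. Suppose instead that the cells ran short of something else. An exhausted trace metal could halt the production of respiratory enzymes while existing ones kept working, giving a flat curve with glucose left and a neutral pH.

However, every flask contains the same medium, so that shortage should arrive at about the same cell density, time and rate per litre. Your corners come later and higher as the fill shrinks. Accumulation of a dissolved inhibitor such as acetate fails the same test, since cultures following one exponential curve should accumulate it alike.

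Could the instrument impose the ceiling? Multiplying by volume gives 0.65, 0.84 and 1.0 mmol per hour per flask, so there is no common maximum that would suggest a saturated measurement. Sealing is also an unlikely cause. The headspace holds roughly 2 mmol of oxygen, and the 10 mL culture would remove only a few percent in five minutes. Meanwhile, each halving of the fill raises the plateau about 1.6-fold, close to what is generally expected of gas transfer in shaken flasks. Oxygen limitation is much the stronger account.

That leaves the question of whether six hours is early enough. The rise from 25 to 65 mmol/L/h in two hours implies a growth rate near 0.48 per hour, or a doubling time of about 87 minutes, which is reasonable for this medium. At six hours the 10 mL culture needs 25 mmol/L/h, under 40% of its capacity, so dissolved oxygen should be around 60% of air saturation. That is far above the level that restricts E. coli respiration, and the overlap with the less aerated 20 mL curve supports this.

I am confident that you can read the corners as the onset of oxygen limitation. Grow the 10 mL precultures under the conditions you tested, harvest at six hours with more than a doubling in hand, and move on to the esterase.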